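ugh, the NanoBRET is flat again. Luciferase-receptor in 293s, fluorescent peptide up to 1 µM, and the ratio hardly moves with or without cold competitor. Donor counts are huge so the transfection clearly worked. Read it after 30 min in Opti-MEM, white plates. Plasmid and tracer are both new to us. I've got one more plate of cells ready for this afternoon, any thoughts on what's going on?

My first suspect is too much donor. Huge counts can mean detector saturation or lots of intracellular receptor that the peptide can't reach. Before using that plate, though, check the plasmid map. The luciferase must be extracellular, usually N-terminal behind a signal peptide for a GPCR, and a cytoplasmic tag means recloning. Also check that the dye suits your filters, typically 460 nm and 610 nm long-pass for red tracers.

This afternoon, lower the gain or integration time if you're saturating. Titrate tracer to 1 µM with and without 10 µM or more cold competitor, including no-tracer wells. Use phenol red-free medium with 0.1% BSA to limit sticking, and read at 5, 15 and 60 minutes to catch degradation or slow binding.

Save a few wells for extracellular NanoLuc inhibitor, if you have it. Little drop in counts means the donor is mostly inside, so next time use 10 to 100 times less plasmid, made up with carrier DNA.

If the donor is outside, the tag or dye may be spoiling binding. Compare labeled and unlabeled peptide on tagged and untagged receptor in a functional assay, then move whichever label is responsible.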